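Lock one part of a model at the wrong value, and the adjustable parts will bend to compensate. A stepped polymer film, for example, flattens faster when it can slide on its support. For long chains on a nonstick coating, an analyst who sets sliding to zero can get a handsome fit and a viscosity several times too low. The error surfaces far from the assumption that caused it.

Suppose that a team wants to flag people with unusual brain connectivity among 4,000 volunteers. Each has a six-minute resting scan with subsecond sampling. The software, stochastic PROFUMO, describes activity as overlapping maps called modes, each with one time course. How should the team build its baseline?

The number of modes, like the sliding, is specified beforehand, and the connections, like viscosity, must accommodate it. Too few modes probably blend distinct signals, creating false connections that differ between people. Ordinary volunteers could then appear exceptional.

In cohorts this large, raising the count from about 25 to 100–150 makes connectivity sparser and far more alike across people, even with brief scans. The broad networks remain, joined by modes for their parts. The team should fit 25, 100 and 150, choosing by cross-validated prediction of a trait outside its main analysis. Before choosing, it should count the modes that are neither empty nor artefacts, since classic PROFUMO can discard all but about 40 and the stochastic version alone may not prevent that.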